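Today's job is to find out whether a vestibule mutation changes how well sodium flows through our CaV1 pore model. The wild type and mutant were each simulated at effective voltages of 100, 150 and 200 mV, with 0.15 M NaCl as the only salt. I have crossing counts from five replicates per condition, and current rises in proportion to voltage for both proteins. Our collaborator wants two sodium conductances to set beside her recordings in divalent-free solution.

Seeing 200 mV next to a calcium channel made me pause. In a calcium and sodium mixture, selectivity depends on calcium occupying the filter and shutting sodium out. That much voltage can nearly erase the simulated preference, even when each salt alone behaves linearly. For a physiological crossing ratio I would stay at about 100 mV or below.

But these boxes contain only NaCl, and her solutions have no divalent ions either. There is no calcium block to lose and no competition to distort. I am after single-salt conductance, and the proportional current is exactly the evidence I need to use all three voltages.

So I will proceed normally. For each run, current is Nq/t, where N is the net number of sodium crossings, q is one elementary charge and t is the duration. I will fit current against effective voltage for each protein, take the slope as its conductance, and estimate errors from the replicates. She gets both values and their difference, with no extra simulations.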